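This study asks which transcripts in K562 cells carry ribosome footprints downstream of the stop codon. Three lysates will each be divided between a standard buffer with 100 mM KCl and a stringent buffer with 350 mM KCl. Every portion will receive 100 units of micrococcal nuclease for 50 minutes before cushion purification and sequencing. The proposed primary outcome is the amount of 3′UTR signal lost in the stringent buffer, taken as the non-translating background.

The extra KCl is present while the nuclease is cutting, so the two arms may be digested unequally despite identical units. Because 3′UTR fragments resist salt and are unusually vulnerable to digestion, we expect their share to be greater at 350 mM. The proposed background estimate could be negative, and we will drop it.

The primary outcome will instead be F = 3′UTR reads / all mRNA reads, paired within lysate. We will add 300-unit and 600-unit digests to each arm, expecting F to decline with dose. Experience differs among laboratories, so we will verify both the direction and the size of these effects.

Digestion will be graded by sucrose gradient, fragment length and 18S rRNA read share. If equally digested samples give the same F, we will regard enzyme activity as the likely explanation for the salt difference.

Within one condition, genes with at least 100 reads will be ranked after regressing their F on the 3′UTR's fraction of transcript length. Persistence at 350 mM will not be scored as translation.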